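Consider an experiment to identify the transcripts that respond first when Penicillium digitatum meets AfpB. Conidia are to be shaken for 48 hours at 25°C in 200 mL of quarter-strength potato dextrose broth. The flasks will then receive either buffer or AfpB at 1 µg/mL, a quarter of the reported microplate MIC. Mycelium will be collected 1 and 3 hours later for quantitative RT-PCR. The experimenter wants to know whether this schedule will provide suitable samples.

The protein enters these cultures after two days of growth, when the material to be harvested already exists. This timing settles whether the dose is suitable.

A fraction of the plate MIC causes trouble when AfpB accompanies the spores into a shaken flask. In at least one strain, as little as 0.25 µg/mL then prevents measurable growth over 48 hours, and continuous exposure requires a much lower dose chosen from flask yields.

Here, nothing has to germinate or accumulate in the protein's presence. Established mycelium given 1 µg/mL for 1 or 3 hours looks unchanged and remains harvestable, while hundreds of genes alter their expression. That early response is exactly what the experimenter wishes to measure, and a search for a lower dose is unnecessary.

Grow replicate flasks for 48 hours, add 200 µg of AfpB to each treated culture, and give the controls an equal volume of buffer. Filter and freeze the mycelium promptly at each time point, and compare it with the control collected at the same time. Proceed at 1 µg/mL as planned.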